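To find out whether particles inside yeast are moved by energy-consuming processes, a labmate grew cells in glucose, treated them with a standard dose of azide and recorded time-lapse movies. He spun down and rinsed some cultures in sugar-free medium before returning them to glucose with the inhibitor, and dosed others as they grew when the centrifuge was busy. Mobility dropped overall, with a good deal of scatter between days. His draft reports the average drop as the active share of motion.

He should separate the cultures by how they received azide and hold that step constant from now on. Skipping the rinse can roughly double the loss of mobility at an unchanged dose, so his average blends two treatments. Unrinsed cells acidify more strongly, which is a plausible but unconfirmed cause.

A suitable standard is five sugar-free washes followed by 30 minutes in 2% glucose with 0.02% azide, which lowers ATP about as far as starvation does. He should run direct addition next to it, with untreated, starved and washed-then-refed references at matching medium pH. This also checks the size of the gap, which is known for very few particles.

For each route, he should report ATP, cytosolic pH, volume and the fractional fall in diffusion coefficient, 1 − K(treated)/K(untreated).

The phrase "active share" should come out of the draft, because acidification and shrinkage can slow particles with ATP largely intact. Sorbate titrated to his measured pH, and 0.4–0.8 M NaCl to mimic shrinkage, will show whether those changes are enough to explain his movies.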